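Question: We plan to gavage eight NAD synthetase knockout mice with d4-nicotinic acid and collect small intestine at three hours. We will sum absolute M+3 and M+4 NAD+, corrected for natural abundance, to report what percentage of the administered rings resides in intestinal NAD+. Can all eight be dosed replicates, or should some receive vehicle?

Best answer: Most people would worry about losing a deuterium through redox cycling, but counting M+3 covers that.

More interesting is that your signal requires the product to keep the precursor's atoms. A test with an added requirement undercounts whenever something you want counted fails it. Yeast can correctly repair a nutritional gene, for instance, yet for unknown reasons fail the growth test used to score repair. In your knockouts, nicotinic acid can raise unlabeled NAD+, probably because BST1 replaces the base of its riboside with endogenous nicotinamide. Measuring that response would take total NAD+ against vehicle.

You, however, are asking where the rings go. Exchange may well occur, but NAD+ built on an endogenous ring rightly stays out of your sum. Dose all eight, divide each intestine's moles of labeled NAD+ by the moles administered, and report the mean percentage as ring recovery, with its confidence interval.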